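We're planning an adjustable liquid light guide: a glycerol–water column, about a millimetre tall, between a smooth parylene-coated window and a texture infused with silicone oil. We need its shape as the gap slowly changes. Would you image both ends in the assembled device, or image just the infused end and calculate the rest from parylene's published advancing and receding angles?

Published angles belong to a clean surface, and yours is connected by liquid to an oil reservoir. Oil that makes such a crossing can catch a contact line if it only partly wets the material it lands on.

Should that happen at your window, the calculation would allow too little tilt there and misplace the column's wall.

Image both ends. On silanized glass, incoming silicone oil makes the angle range about twice as wide and eliminates the plateaus, probably via a pinning ridge. That end tilts while the infused end slides. I can only suspect the same of parylene, so pump a sessile drop up and down on a spare window, before and after oil contact, and see whether its range grows. Build your optical model from each end's measured angle and radius, in both directions of travel.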